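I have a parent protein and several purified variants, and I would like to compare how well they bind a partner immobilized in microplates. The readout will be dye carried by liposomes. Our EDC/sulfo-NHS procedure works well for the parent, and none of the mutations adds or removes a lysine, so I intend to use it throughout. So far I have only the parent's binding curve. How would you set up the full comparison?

Proteins with identical lysines can behave very differently in amine coupling. A few substitutions elsewhere can leave a functional variant with no liposome signal, probably by changing how much attaches and which way it faces. Your procedure is therefore validated only for the parent, and I would give the whole panel one defined anchor.

First, reclone everything, parent included, with the same Avi-tag at an end remote from the binding face. This is the change that matters most. A terminal cysteine with maleimide-biotin is an alternative, though it may give less signal.

Next, incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours. Remove leftover biotin thoroughly. Boil and cool a gel sample, add threefold excess neutravidin, and look for a nearly complete shift on SDS-PAGE.

Then couple neutravidin to a single lot of liposomes, purify it, and preincubate an aliquot with each protein. Begin titrating around 1–4 nM protein at 1 µM total lipid. Too much can reduce the signal, so use one molar loading at or below the maximum. Run each variant on blocker-only wells too, because mutations can change stickiness.

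If recloning is impossible, try two to five equivalents of NHS-biotin. That remains random, so expect weak signals and verify differences with uncoupled protein. Heavy labeling can destroy binding.

Should a conjugate read low, compare its size and zeta potential before and after coupling, measure its bound protein, and try polyclonal antibody capture. Poor capture points to low loading. Good capture cannot distinguish misorientation from real loss, which takes the defined anchor or SPR or BLI on free protein. Until then, report only undetectable conjugate binding.

This advice rests on one protein family, so I cannot say how likely your panel is to be affected. Describe your final values as avidity.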